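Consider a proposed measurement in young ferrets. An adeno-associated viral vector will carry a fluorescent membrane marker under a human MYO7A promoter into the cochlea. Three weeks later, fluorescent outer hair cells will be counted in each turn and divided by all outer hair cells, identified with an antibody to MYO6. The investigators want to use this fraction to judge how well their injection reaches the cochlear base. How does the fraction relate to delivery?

The promoter stands between delivery and fluorescence. Among N outer hair cells, let a fraction d receive vector, and let a fraction e of those express detectably. The visible count is N × d × e, so the measured fraction is d × e. It equals delivery only when e is near one.

In six-day-old Myo7a::Actin-GFP mice, the mouse promoter expresses clearly in inner hair cells but misses most outer ones, and essentially all at the base. Should the human promoter do likewise in ferrets, which remains an open question, a good injection would look like a failure.

To separate the factors, first give a ubiquitous promoter in the same capsid, and fix delivery if basal outer cells stay dark. Then image a few MYO7A-vector cochleae at the planned age with fixed settings. Calculate fluorescent cells divided by MYO6-positive cells for each hair cell type in each turn.

If both types are dim, troubleshoot the construct and detection. If only outer cells are dim despite good delivery, try another driver and score it likewise. Judge the injection itself with the ubiquitous vector.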